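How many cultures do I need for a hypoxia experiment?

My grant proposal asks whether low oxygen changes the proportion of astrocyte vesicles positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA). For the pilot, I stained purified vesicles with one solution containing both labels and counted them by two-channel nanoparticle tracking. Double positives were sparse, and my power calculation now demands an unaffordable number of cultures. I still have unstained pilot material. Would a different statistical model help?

Your pilot counts need checking before they go into any model. Applying ConA alongside MitoLite can wipe out most MitoLite detection, regardless of their different targets. That would depress your baseline and increase relative counting noise, and extra cultures would not recover the missing particles.

Redo the pilot with MitoLite alone for roughly an hour, followed by ConA for a second hour. Keep everything dark at room temperature, and do not wash in between. The timing is a guess and the evidence is narrow, so run matched single stains and your original mixture too.

For each color, divide the dual-stained fluorescent-to-scatter concentration ratio by the single-stained ratio. Values near one mean detection is preserved. If the drop is larger than technical replicates account for, give MitoLite longer or use less ConA.

Then estimate the standard deviation, s, of the double-positive proportion across independent cultures. For two independent groups, 80% power and two-sided 5% significance, you need approximately 16s²/d² cultures per group, where d is the smallest absolute difference worth detecting.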